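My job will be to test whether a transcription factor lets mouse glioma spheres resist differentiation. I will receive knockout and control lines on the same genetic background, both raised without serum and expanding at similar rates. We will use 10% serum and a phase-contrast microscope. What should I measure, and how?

I must pick a stopping point, and stopping before a slow outcome develops makes unlike cultures look alike. Carboplatin-resistant and sensitive cells can be indistinguishable at three days, probably because the doomed ones have yet to die.

My slow outcome could be regrowth. H3K27M glioma controls flatten just as knockouts do, and can recover spheres weeks later. If these mouse cells follow suit, scoring the flattening would understate the factor's role.

A control pilot, imaged weekly, should tell me whether they do. I will seed a million cells per T25, keep going through any die-off, and allow at least four to five weeks before counting floating spheres. I will also assay spheres and adherent cells separately, in case adherent controls turn the factor off.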